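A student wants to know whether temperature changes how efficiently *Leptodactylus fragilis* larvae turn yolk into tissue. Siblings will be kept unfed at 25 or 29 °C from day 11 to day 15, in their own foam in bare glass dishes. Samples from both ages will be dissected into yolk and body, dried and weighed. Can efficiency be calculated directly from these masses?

Both groups stay in their own foam in bare dishes, and the work ends on day 15. Under those conditions, this species can be treated as non-feeding to about 18 days old.

The calculation follows from a mass balance. Dry tissue is built from yolk plus any food, with some material lost to respiration and excretion. The food term becomes uncertain when larvae about 12 days old are moved into water. Within two days their guts fill with brown material even though nobody feeds them, probably because they swallow something. No larva here makes that move, so the food term is zero, and drying removes differences in water content.

The tissue gained can therefore be credited to the yolk consumed:

Efficiency = (yolk-free dry body mass on day 15 − that on day 11) ÷ (dry yolk mass on day 11 − that on day 15).

Since weighing is destructive, use sibling means for each age. Calculate one value per nest at each temperature, and compare the temperatures within nests as planned.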